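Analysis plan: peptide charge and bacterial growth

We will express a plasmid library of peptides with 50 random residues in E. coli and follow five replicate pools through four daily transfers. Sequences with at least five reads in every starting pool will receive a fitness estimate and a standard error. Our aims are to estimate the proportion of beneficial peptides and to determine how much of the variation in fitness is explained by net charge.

The usual first choice would be to enter every retained sequence as an independent observation. We will use families instead, because near-identical relatives survive read filters, recur across replicates, and can form a single group holding about a fifth of the data. Where their fitness is similar, they overstate precision and can steer the slope.

1. We will apply single-linkage clustering to residue mismatch counts, flanks included, and select a cutoff between 6 and 29 at which membership is stable.
2. We will tabulate sequence and family totals, family sizes, and hits in the largest families.
3. Each family will be represented by its member with the highest w = 1/SE². The hit rate among detectable families will be significantly rising representatives divided by families, with an interval based on those counts.
4. We will regress fitness on charge with family as a random effect. For R², we will collapse both variables to family means, Σwx/Σw, weighted by Σw.
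5. Since those weights still favor large families, we will claim a charge effect only if a fit to the representatives supports it.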